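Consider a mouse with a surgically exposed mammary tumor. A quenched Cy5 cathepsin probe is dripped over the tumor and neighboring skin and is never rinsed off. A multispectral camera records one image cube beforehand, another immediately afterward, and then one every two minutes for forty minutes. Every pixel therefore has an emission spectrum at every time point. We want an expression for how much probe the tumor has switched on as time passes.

Quenching is incomplete, and intact probe can emit a different spectrum from activated probe. Since emissions add, each pixel records

I(λ,t) = a(t)A(λ) + u(t)U(λ) + b(t)T(λ) + s(t)S(λ),

where A, U, T and S represent activated probe, intact probe, tissue and stage.

Omit U, and the fit assigns most of its light to the similar A, returning roughly a + ku, where k reflects their overlap. Subtracting the first post-application frame leaves the error k[u(t) − u(0)], positive with pooling and negative with drainage or consumption.

We must therefore measure U, and do so on tissue, which can alter spectra. Take U from skin immediately after application and A from tumor at peak activation, subtracting each site's autofluorescence. The pre-probe cube supplies T and S. Fit every cube with these fixed spectra and nonnegative weights. Activation per treated area is then

[Σa(t) − Σa(pre-probe)] / area.

Skin should stay low, and an inhibitor should suppress the tumor's rise. Evidence for the shift is narrow and the accuracy gained is unknown, so fit with and without U. If A and U are indistinguishable, use one dye spectrum with baseline subtraction and the inhibitor control.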